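A virologist who sees brightly stained HIV-1 capsids in the cytoplasm would naturally trust the faint signal in the nucleus. Yet nuclear capsids wear a coat of host protein that keeps antibodies out, so they seem lost while still present.

A biochemist may likewise detect the protein α2δ1 in an extract, but miss it when it is pulled out with certain partners, possibly because sugars cover the antibody's site. An antibody against another site finds it. Both workers let one pool of protein vouch for another.

Exercise.

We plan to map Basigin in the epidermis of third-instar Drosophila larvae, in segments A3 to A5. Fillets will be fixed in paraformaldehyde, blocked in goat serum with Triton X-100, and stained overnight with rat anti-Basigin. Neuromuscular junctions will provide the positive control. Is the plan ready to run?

Solution. The control lies in one tissue and the question in another. An antibody reports only sites it can reach, and access can vary within a specimen. The junctions correspond to the cytoplasmic capsids or the starting extract, and the epidermis to the overlooked pool.

With this antibody, fixing first leaves neurons and junctions stained but the epidermis blank, so the map would wrongly omit it. Masking is only a possible explanation, and there is no known coat to remove. What works is changing the order.

Cover live fillets with primary antibody, starting at 1:100 in detergent-free saline, for 15 minutes at room temperature. Rinse in PBS three times for 3 minutes each, then fix in 4% paraformaldehyde for 18 minutes. Replace Triton with Tween-20 in the later buffers, a separate reported requirement of this antibody, and judge success on the epidermal cell borders themselves.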